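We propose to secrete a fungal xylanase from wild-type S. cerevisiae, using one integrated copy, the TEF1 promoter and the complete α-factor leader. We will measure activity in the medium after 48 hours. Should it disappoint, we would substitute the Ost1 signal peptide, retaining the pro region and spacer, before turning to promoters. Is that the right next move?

Review: Your fallback replaces a component but keeps the accessory that compensated for it. Leftover compensations can have side effects that conceal the gain from the replacement.

With superfolder GFP, the pro region serves largely to rescue posttranslational ER entry, so it is dispensable behind cotranslational Ost1. Retaining it speeds ER export and works in Pichia, but in your species it lowers yield and increases Vps10-dependent vacuolar loss. If xylanase behaves similarly, you could wrongly dismiss Ost1.

It may behave otherwise, as laboratories disagree on the best leader and even fluorescent proteins seem to differ. Please rewrite the fallback as a parallel test of Ost1 alone, the hybrid and the original leader. Keep locus and promoter fixed, immunoblot cells and medium, and check cleavage by mass spectrometry before selecting one.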